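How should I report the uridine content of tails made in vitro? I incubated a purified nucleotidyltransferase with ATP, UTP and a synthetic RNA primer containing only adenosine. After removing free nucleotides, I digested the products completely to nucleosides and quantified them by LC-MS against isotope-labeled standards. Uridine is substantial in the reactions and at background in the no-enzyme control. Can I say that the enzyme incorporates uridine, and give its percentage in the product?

Yes. Use the calibrated molar amounts, subtract the appropriate digestion blank, and calculate 100 × U / (A + U) for each reaction. Report the mean and spread across independent reactions. Label this as the composition of the total recovered RNA, because the primer, including any that was never extended, contributes adenosine.

Abundant tail uridine deserves suspicion when it comes from adapter ligation followed by RT-PCR and amplicon sequencing. That workflow can greatly exaggerate U at the beginning of a tail, and it takes an independently prepared library of another kind to check it. Your numbers come from nucleosides measured against standards. Nothing was ligated, amplified or base-called, so that concern does not apply and you have no need for a confirmatory library.

Your primer supplies no uridine, and the no-enzyme control addresses carryover of free UTP, so incorporation is the right reading. Digestion erases the order of the bases, so keep the claim to how much uridine is present, which is all you asked.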